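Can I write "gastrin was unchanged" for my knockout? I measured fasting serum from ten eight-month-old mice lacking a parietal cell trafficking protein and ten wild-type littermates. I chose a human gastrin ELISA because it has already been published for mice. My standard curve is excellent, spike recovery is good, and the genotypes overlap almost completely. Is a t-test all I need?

A human gastrin ELISA can miss even established hypergastrinaemia in mice, despite having been published for them. The evidence concerns just one kit, so test yours. Recovering a human spike does not show that it recognises mouse gastrin.

Alongside spikes and dilutions, run sera from about four mice known to have high gastrin, such as acid-deficient mutants, and four matched normals. Require exp(mean ln high − mean ln normal) to show roughly the expected elevation. If it does not, your null is uninformative, and you should retest unthawed aliquots by mouse-validated radioimmunoassay.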